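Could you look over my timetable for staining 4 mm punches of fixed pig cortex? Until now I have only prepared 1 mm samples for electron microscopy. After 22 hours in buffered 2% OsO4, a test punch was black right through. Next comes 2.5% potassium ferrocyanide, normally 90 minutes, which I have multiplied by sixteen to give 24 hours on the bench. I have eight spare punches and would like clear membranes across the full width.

Ferrocyanide can take osmium back out of tissue, beginning at the surface, so the rule that predicts osmium's arrival cannot tell you whether 24 hours is safe. Greatly extended baths at room temperature can even break a punch apart, though brief ones leave thick samples unevenly stained.

Experience varies between labs. There are reports of damage beyond roughly 12 hours, but 2 mm brain blocks can do very well with 17–22 hours on the bench and then more osmium. Neither figure settles your case.

Unless you find a validated protocol for such punches to follow from start to finish, use your spares:

1. Osmicate five as you did the test punch.
2. Hold them in buffered 2.5% ferrocyanide at room temperature, withdrawing one each at 1.5, 6, 12, 18 and 24 hours.
3. Keep everything afterwards constant, additional osmium included.
4. Take electron micrographs at the margin and centre. Crumbling, a bleached margin or halos around vessels point to excess time, and dull central membranes to too little.

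Put the earliest time that passes at both locations in your timetable.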